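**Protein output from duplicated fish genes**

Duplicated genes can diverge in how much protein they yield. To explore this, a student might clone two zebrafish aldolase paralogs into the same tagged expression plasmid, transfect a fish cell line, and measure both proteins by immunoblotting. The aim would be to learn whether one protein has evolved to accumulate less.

Attributing a gap to the proteins requires a second vector. A shared plasmid can limit relatives very unequally, as is known for human G6PC1 and G6PC2 in rat 832/13 cells.

Put both aldolases, identically tagged as before, into another high-expression vector. Transfect the four constructs in parallel at standard and reduced doses, using at least two preparations each. Calculate loading-normalized protein ratios from diluted lysates.

Narrowing at only the standard dose suggests a ceiling, and a persistent gap calls for mRNA and turnover measurements. If it narrows at both doses, report vector dependence and adopt the better vector.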